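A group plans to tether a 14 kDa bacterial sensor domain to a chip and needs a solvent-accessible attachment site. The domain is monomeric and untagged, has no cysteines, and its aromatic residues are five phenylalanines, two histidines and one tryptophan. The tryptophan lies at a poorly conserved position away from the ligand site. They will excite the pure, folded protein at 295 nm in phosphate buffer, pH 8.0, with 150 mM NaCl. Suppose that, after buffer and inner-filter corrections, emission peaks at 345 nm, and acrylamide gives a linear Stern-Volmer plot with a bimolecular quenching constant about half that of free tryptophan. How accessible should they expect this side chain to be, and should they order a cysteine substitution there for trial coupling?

At 295 nm, phenylalanine and histidine absorb negligibly, so the signal from this pure protein should come from its single tryptophan. An emission peak at 345 nm indicates a polar environment, somewhat short of free tryptophan in water but well beyond a typical buried residue.

A polar internal pocket could also shift the emission, and protein motions can admit acrylamide to buried sites. Neither readily explains quenching at half the free rate, especially since attachment to a slowly diffusing protein already lowers the collision rate. Acrylamide is neutral, so surface charge should not distort the comparison. Inner-filter effects have been corrected, the linear plot gives no hint of mixed populations, and the histidines should be mostly uncharged at pH 8.0. The side chain is probably substantially exposed.

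Replacing it gives a shorter side chain, which could sit slightly recessed, but a flexible linker should reach it. Poor conservation and distance from the ligand site make damage to folding or binding less likely, and there are no other cysteines to compete for coupling.

The mutant then has to be purified and measured. It will have lost its only tryptophan and has no tyrosine, so it will barely absorb at 280 nm. With no tag to follow either, a good preparation could pass through a column unnoticed and be discarded as failed expression. Using the parent's extinction coefficient would also badly underestimate the amount applied to the chip. This changes how the protein is detected without counting against the site.

Between purification and coupling, the exposed thiol could form disulfide dimers, particularly at pH 8.0, and become unavailable to the surface. That is a routine handling matter.

They should order the cysteine substitution for trial coupling. I would follow and quantify the mutant by peptide-bond absorbance at 214 nm in a compatible buffer, and reduce and desalt it immediately before coupling near pH 7. I am confident that the tryptophan is largely accessible, and reasonably confident that its replacement will attach with ligand binding intact, though that remains an expectation until the trial.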